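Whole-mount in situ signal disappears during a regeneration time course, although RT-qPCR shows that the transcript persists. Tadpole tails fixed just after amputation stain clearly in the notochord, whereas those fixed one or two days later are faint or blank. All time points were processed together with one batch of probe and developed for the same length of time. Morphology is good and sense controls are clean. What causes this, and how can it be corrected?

The likeliest cause is poor reagent access to the notochord. Its dense collagenous sheath excludes probe and antibody. Amputation leaves the end open, but within a day or so the wound epidermis covers it and the notochord seals, so identical processing still favors fresh cuts. Staining concentrated at the cut in the earliest samples supports this explanation.

Set your conditions on the healed tails. Extend proteinase K to 15 minutes, make each wash in PBS with 0.2% Tween last 10 minutes, and develop in BM Purple with levamisole for about 24 hours, even if day 0 saturates. Stop sooner if sense controls darken. These timings may need adjusting, so pilot them, starting with 10 µg/ml enzyme at room temperature and checking that the wound epidermis and blastema survive. It also helps to limit fixation to 1 to 2 hours and refix after digestion.

To test the cause, recut some fixed day 1 and day 2 tails just ahead of the regenerate, or slit them lengthwise, and process them beside intact siblings. Signal appearing at the new opening confirms an access problem, and you can then open every sample the same way, including day 0. Restoring signal may not equalize access, so for a reliable comparison across time, hybridize directly on longitudinal cryosections. Sectioning after whole-mount staining will not reveal what the probe never reached.

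If opened tails remain blank, the transcript may have fallen in the notochord while persisting at low levels across other tissues, which qPCR would still detect. Develop longer, or use HCR on sections, and run qPCR separately on the regenerate and stump. Include a known, abundant notochord transcript such as col2a1 as a control, since an epidermal probe can work perfectly while the notochord stays inaccessible.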